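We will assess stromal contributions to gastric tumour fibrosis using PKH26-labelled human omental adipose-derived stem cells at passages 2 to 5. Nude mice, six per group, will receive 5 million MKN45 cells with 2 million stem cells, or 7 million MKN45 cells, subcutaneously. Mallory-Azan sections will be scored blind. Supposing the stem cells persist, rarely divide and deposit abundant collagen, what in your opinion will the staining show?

Mallory-Azan stains collagen blue and nuclei red, with cytoplasm in reddish shades, so it shows the balance between fibrous matrix and cellular tumour. MKN45 cells alone generally form densely cellular subcutaneous tumours with modest stroma supplied by the mouse. Stem cells that persist and deposit abundant collagen will add matrix to that background. They need not divide to do so, because collagen accumulates outside the cells and turns over slowly.

The unequal cancer cell doses deserve a moment's thought. Total cell number is matched, but the mixed group receives 5 million MKN45 cells against 7 million in the controls. Could it look more fibrous simply because it contains less carcinoma? The difference is only 1.4-fold, or about half a cell doubling, and a slightly smaller MKN45 inoculum should produce much the same tissue architecture. It could modestly affect tumour size, but it would not create broad collagen bands. Both groups also share the host response to injection and tumour growth, and blind scoring protects the comparison.

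The co-injected tumours should therefore show clearly more blue staining, with collagen bundles running between and around red nests of carcinoma cells, probably densest where the stem cells have settled. The MKN45-only tumours should be mostly sheets of cancer cells, with thin blue septa and some capsule. Fibrosis scores will be higher in the group given stem cells.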